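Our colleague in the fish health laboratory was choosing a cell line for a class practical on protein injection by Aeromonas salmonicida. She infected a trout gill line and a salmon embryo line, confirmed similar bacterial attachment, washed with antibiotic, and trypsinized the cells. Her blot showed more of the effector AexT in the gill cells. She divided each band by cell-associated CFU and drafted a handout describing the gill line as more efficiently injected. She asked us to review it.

The handout's claim needs one more measurement, which is how many bacteria each line takes in. Matching attachment leaves room for severalfold differences in entry, even for an organism regarded as extracellular. Internalized bacteria are more than incidental carryover, because their contents and secreted AexT escape trypsin and could account for the whole difference. Her CFU denominator lumps them together with surface bacteria.

She should repeat the infection with matched slides, adding a sample before cells round up. She should label exposed bacteria with antibody, then fix, permeabilize, and relabel in a second color. Bacteria showing that color alone are internal. After counting both populations in some 150 cells per line across independent runs, she can compare the gill-to-embryo ratios for each count with the AexT ratio.

If AexT follows internal bacteria, the handout should describe greater cell-associated effector alongside greater internalization, without ruling out extra injection. If entry is rare or comparable, her interpretation is reasonable. Whether these particular lines differ in uptake is unknown until she counts.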